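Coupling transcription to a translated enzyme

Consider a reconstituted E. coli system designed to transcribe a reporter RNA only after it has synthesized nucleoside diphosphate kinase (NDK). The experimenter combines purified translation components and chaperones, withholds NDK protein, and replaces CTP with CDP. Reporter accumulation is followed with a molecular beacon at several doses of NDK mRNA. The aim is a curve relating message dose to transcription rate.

Withholding the enzyme is insufficient, because host NDK accompanies other components and can flatten the curve. The most important remedy is to exclude trigger factor, a nonessential chaperone whose NDK activity can persist through stringent purification. Products that require it need a demonstrably clean batch.

The remaining tagged proteins are purified on two successive affinity columns, initially with high-salt, nonionic detergent washes. Ribosomes are washed twice in buffer containing 0.33 M KCl and 1% Triton X-100, pelleted each time at 150,000 g for two hours at 4°C, and exchanged into low-salt buffer.

Progress is followed by incubating each component, at twice working concentration, with 2.5 mM ADP and 1.25 mM CTP for two hours at 37°C and measuring ATP. A control lacking CTP distinguishes myokinase activity. The final mixture is compared with a blank and NDK standards, then tested for a response to NDK mRNA.

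Cleaning can reduce translation, so some less purified mixture is retained for expression checks. These recommendations derive from one laboratory and should be verified on local stocks.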